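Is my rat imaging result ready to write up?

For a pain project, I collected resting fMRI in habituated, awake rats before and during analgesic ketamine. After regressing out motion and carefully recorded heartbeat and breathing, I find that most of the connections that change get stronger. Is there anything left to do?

Yes, test whether the direction survives different cleaning. Ketamine can add structured artefacts that recordings miss, and removing them can turn mostly increases into mostly decreases. The evidence is limited and human, so check your rats.

Run spatial independent component analysis (ICA) per scan, inspect the noise components, and compare regressions with and without their time courses. Then add phase-randomised copies of the ICA and physiological regressors (|r| < 0.1 with the originals) to a motion-plus-tissue model. If this reproduces the ICA result, suspect regressor count. Report all versions, since ICA can overclean.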